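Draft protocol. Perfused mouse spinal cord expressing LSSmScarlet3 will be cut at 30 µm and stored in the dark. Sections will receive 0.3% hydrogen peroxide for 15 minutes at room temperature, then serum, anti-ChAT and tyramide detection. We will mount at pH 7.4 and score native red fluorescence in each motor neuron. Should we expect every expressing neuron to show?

Comments. Fading in storage is unlikely, since the sections are kept dark. However, one label is read only after the chemistry for another has been applied. Anything that destroys it in between makes positives look like negatives, starting with the faintest. The peroxide puts LSSmScarlet3 in that position, so expect too few red neurons, perhaps none, and an underestimate of expression.

This mild block can extinguish LSSmScarlet proteins entirely, even those that withstand acid and guanidinium. Revise as follows.

1. Delete the peroxide step, and wash three times for 5 minutes in PBS.
2. Block for an hour in 5% normal serum with 0.3% Triton X-100.
3. Apply anti-ChAT, then a far-red fluorophore-conjugated secondary in place of HRP and tyramide.
4. Before running the series, image the same neurons before and after staining at identical settings, beside a buffer-only section, and confirm that the dim ones remain detectable.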